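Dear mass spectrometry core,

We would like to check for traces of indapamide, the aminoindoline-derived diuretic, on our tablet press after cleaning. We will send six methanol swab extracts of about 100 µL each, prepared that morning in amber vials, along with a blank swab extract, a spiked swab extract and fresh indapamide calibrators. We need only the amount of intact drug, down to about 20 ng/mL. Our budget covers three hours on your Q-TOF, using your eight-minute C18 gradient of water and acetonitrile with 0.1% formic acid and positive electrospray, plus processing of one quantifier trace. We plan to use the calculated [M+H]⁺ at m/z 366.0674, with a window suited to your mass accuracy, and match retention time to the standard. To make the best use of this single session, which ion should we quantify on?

Your calculated mass is right for protonated indapamide, C₁₆H₁₇ClN₃O₃S⁺, so what I need to consider is whether enough of the drug will reach the detector in that form.

The indoline ring gives me a reason to pause, because it can oxidize to an indole, losing two hydrogens and giving an ion near m/z 364.052. Extracts made that morning in amber vials should undergo little oxidation beforehand. Some could occur in the electrospray source, but your calibrators will pass through the same source, and a consistent loss is absorbed into the calibration. That ion also has the same mass as a real degradation product, making it a less direct measure of intact drug.

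I would also expect some sodium adduct near m/z 388.049 and perhaps some cleavage to the fragment near m/z 132.081. Formic acid favors protonation, however, and the adduct depends on how much sodium each swab contributes. The fragment represents only part of the molecule, and ordinary gentle source settings should leave ample parent ion. Neither looks like a better quantifier, and I expect 20 ng/mL to be within reach, which your lowest calibrators will show directly.

Swab material or detergent could interfere or suppress the signal, but you have already included the blank and spiked extracts that would reveal this. Accurate mass together with retention time should give adequate selectivity for these samples.

Time and volume do not force a compromise either. Allowing about ten minutes per injection gives roughly eighteen runs, enough for your eight extracts, six calibrators and a few solvent blanks or repeats. Each injection needs only a few microliters of the 100 you are sending.

I am confident that your plan is the sensible one. Go ahead and quantify on [M+H]⁺ at m/z 366.0674, using a window of about ±10 ppm and matching retention time to the standard.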